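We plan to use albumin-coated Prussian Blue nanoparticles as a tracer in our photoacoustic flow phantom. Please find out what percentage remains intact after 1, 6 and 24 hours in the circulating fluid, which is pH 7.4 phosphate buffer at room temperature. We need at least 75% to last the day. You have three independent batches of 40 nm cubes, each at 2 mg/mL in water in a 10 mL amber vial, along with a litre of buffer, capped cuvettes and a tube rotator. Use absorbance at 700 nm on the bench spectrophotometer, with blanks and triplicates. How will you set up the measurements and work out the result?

The 700 nm band comes from charge transfer between iron centres in the lattice, so it should track how much Prussian Blue remains. At pH 7.4, hydroxide and phosphate can strip out ferric iron, leaving ferrocyanide and pale iron solids that barely absorb there. Albumin may slow this, but I cannot assume that 75% will survive.

Colour could also leave the beam without the lattice breaking down. Reduction to Prussian White seems unlikely in aerated buffer with no added reductant. Single 40 nm cubes will hardly settle in a day, and rotation should keep small aggregates suspended. Iron precipitates could add scatter, though probably little at this dilution.

The walls concern me more. Albumin-coated particles could stick to a storage tube and look degraded when I sample the liquid. Incubating in the cuvettes avoids transfers, but a film on the windows would then count as tracer even though it no longer circulates. I doubt this will dominate, but it could decide a result near 75%, and it is easy to measure afterwards.

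I will prepare three capped cuvettes per batch at roughly 25 µg/mL in buffer, aiming for an absorbance near 0.8, and read them immediately and after 1, 6 and 24 hours of rotation at room temperature alongside buffer blanks. The percentage remaining will be 100 times each blank-corrected absorbance divided by its starting value. After the last reading, I will empty each cuvette, gently refill it with buffer and subtract any remaining window signal from the 24-hour value. I will average the triplicates, report the mean and spread across batches as retained Prussian Blue absorbance, and pass the tracer if all three keep at least 75%.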